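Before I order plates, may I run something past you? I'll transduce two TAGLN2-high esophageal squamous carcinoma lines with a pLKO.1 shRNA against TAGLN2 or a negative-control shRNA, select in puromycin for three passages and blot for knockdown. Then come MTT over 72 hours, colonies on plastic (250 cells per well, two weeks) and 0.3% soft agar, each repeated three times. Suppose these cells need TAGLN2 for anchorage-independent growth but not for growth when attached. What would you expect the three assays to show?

I notice there's only one hairpin, so I'm wondering whether it could hit something besides TAGLN2. To change the pattern you're predicting, it would have to silence a gene that these cells need for attached growth strongly enough to slow them. That can happen, but nothing here makes it the expected outcome, and it would show up in your MTT and plastic colonies. A second hairpin or a rescue belongs to the later job of proving that a soft agar defect comes from TAGLN2.

So, taking your premise and a good knockdown on the blot, the MTT curves should more or less overlap over 72 hours, because those cells are attached. Seeding 250 cells per well tests growth at low density, but they still have plastic to spread on, so colony number and size should also be close to control. Only the agar denies them attachment. There I'd expect clearly fewer and smaller colonies in both knockdown lines, with a few still growing because silencing is rarely complete.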